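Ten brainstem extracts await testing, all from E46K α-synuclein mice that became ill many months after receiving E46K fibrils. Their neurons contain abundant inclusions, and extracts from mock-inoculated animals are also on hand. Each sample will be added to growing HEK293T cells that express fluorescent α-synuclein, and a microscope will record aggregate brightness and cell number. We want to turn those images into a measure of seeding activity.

Begin with a simple model in which aggregates multiply at rate k and cells double in time T. Aggregate load per cell then follows A(t) = A(0) × exp[(k − ln 2/T) × t].

Neurons do not divide, so the dilution term vanishes and any positive k builds inclusions eventually. In HEK293T cells, T is about one day, so k must exceed roughly 0.7 per day. Below that rate, the load per cell falls, and a brain rich in seeds can look empty.

A useful reporter must therefore accept the seed's fold and also aggregate fast. Matching E46K addresses only the first condition. Adding the accelerating mutation A53T addresses the second, which leads to full-length E46K,A53T α-synuclein–YFP for these extracts.

Estimate A at about four days as total aggregate fluorescence divided by cell count. Since every reporter has a different baseline, compare it with mock-inoculated brain on that same reporter.

This kinetic account has not been tested directly. Check its practical prediction by running the single and double mutants on inclusion-positive brainstem, and adopt the one that separates it better from the mock samples.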